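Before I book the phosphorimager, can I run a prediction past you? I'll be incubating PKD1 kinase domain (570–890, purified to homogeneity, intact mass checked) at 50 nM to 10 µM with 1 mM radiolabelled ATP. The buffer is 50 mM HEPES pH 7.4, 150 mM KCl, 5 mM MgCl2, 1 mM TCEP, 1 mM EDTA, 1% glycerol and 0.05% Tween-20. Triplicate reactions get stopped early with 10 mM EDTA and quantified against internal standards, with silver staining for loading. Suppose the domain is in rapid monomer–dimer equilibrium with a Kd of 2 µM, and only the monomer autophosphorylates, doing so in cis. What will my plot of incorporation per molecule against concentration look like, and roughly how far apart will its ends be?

If only the monomer reacts, and it does so in cis, early incorporation per molecule should simply track the fraction of protein that is monomeric. With Kd = [M]²/[D] and total subunit concentration C = [M] + 2[D], that fraction is 2/(1 + √(1 + 8C/Kd)).

For a Kd of 2 µM, I get 0.95 at 50 nM, 0.73 at 0.5 µM, 0.50 at 2 µM, 0.36 at 5 µM and 0.27 at 10 µM. So the curve falls, and the ratio between its ends is about 3.5.

What could upset that? Aggregation at the top of the range would also lower activity per molecule, but it would have to remove a substantial share of the protein during a short incubation. For a domain of roughly 36 kDa, 10 µM is only about 0.36 mg/ml, which is a modest concentration. The protein is homogeneous, the salt and pH are physiological, TCEP suppresses disulfide cross-linking, and Tween discourages sticking and clumping. Nothing here points to aggregation, and even a 10% loss at the top would only move the ratio from 3.5 to about 3.9. I wouldn't adjust the prediction for it.

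The monomer calculation therefore holds. On a logarithmic concentration axis, expect a curve that starts near its upper plateau, bends downward through the high nanomolar range, passes half the pure monomer rate at 2 µM and is still falling at 10 µM. You won't see a lower plateau, because over a quarter of the subunits remain monomeric there. With equal reaction volumes loaded, the raw bands will get roughly 57 times stronger across your 200-fold range. Once you divide by the amount of protein, the 10 µM point should sit at about 28% of the 50 nM point, or roughly 3.5-fold lower.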